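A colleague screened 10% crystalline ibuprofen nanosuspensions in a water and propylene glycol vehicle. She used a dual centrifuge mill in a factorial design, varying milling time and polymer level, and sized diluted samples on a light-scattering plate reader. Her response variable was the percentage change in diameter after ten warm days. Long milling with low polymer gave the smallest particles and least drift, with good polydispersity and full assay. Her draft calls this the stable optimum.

The data support only the statement that mean size changed little and crystal growth was not assessed. Sparse needles can settle or miss the pipette, and assay counts drug at any crystal size. Her optimum deserves particular suspicion because solubility rises as radius falls, letting fine particles feed large crystals, faster in the warm.

She should repeat the screen with microscopy deciding which runs qualify.

1. View each fresh, redispersed, undiluted sample at 200× and 500× over a fixed number of fields, without letting it dry.
2. Log runs with needles longer than 2 µm as initial failures, and leave them out of the storage analysis.
3. Keep the remainder sealed for ten days at room temperature and 40 °C, then look again. For parallel sizing, dilute with drug-saturated vehicle filtered at 0.1 µm.
4. Rank only runs without needles, and confirm the winner on independent batches.

If none qualifies, she can try gentler milling and more steric polymer. Evidence for a safe size is thin, so her own slides must decide.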